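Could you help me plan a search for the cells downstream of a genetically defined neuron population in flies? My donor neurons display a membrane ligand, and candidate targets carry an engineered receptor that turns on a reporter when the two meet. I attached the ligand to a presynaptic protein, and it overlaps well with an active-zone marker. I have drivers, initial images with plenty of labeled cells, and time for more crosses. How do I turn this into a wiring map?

First establish that your ligand leaves known non-partners unlabeled. Neurexin, syntaxin, Dpr10 and DIP-gamma fusions can look presynaptic yet label false partners, probably because residual ligand activates synthetic Notch at nonsynaptic contacts. Staining cannot decide this, since syndecan can appear along axons and still trace selectively.

1. Build neuronal synaptobrevin and syndecan versions. Put the ligand's extracellular domain after synaptobrevin's transmembrane segment, or at syndecan's amino terminus. Pair them with a receptor carrying neuroligin's intracellular domain for postsynaptic targeting.
2. Express each ligand, including your current one, in one or a few olfactory receptor neuron classes. Restrict the receptor to projection neurons across many glomeruli, so local interneurons cannot obscure dendrites. Use a membrane-bound reporter.
3. Count labeled uniglomerular neurons whose dendrites lie outside the donor glomeruli. Reject any ligand exceeding the background in driverless controls. This is the decisive step. Score multiglomerular neurons separately, because they may be real partners.
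4. Compare correctly matched cells with known cell counts. Even a specific ligand can miss a whole group, possibly through weak receptor expression, so stain for tagged receptor before interpreting absences.
5. Try one and two ligand copies, repeating the specificity test at each dose. A partner invisible with one synaptobrevin copy may appear in most lobes with two.
6. Take both ligands into your circuit, provided they pass, and report the fraction of hemispheres showing each partner. Synaptobrevin may be more consistent. Syndecan can accumulate in cell bodies, reveal fewer targets and label the donors themselves.
7. Treat new partners as candidates until electron microscopy or paired recordings confirm them.

Support for these choices comes from a few fly glomeruli and particular overexpressed constructs, and other labs' results are mixed. Check specificity yourself, with a fresh non-partner test for each new fusion design, circuit, species or tracing system.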